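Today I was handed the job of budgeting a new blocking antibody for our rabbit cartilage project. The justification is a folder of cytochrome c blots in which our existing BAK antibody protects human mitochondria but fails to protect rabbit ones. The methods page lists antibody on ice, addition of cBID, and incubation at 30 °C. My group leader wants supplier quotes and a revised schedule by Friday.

This expense assumes our antibody cannot block rabbit BAK, and I don't know that yet. Slow binding on ice could have left BAK free when cBID started irreversible release, even with the human control working.

First I'll give both species 0.1 mg/mL antibody for 30 minutes at 30 °C, and only afterward add cBID. I'll run iced duplicates, plus warmed controls lacking cBID, with and without antibody. If rabbit protection and a native gel shift appear together, we may need no replacement. Warming might fail, so the budget stays provisional.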